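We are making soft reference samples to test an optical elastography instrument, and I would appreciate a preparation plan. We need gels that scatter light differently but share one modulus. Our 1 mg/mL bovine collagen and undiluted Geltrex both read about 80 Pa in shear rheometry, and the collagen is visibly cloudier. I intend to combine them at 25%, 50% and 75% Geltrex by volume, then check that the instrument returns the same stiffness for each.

An accurate instrument will probably return different values. Each solution dilutes the other, stiffness falls faster than concentration, and collagen loses fibril connections. Expect the storage modulus, G′, to hold near 25% Geltrex and fall below both pure gels at 50–75%. Support for this pattern is limited, so establish it for your materials.

1. Record the final collagen concentrations, which are 0.75, 0.50 and 0.25 mg/mL.

2. Calculate a rough, unvalidated dilution baseline, G′ = 80(1−f)^a + 80f^b Pa, where f is the Geltrex fraction. Fit the exponents to log-log dilution curves for each ingredient. Provisional values of two give 40 Pa at 50%.

3. Most importantly, measure every blend in triplicate from one lot. Gel it on the rheometer for 30 minutes at 37 °C, then read at 1 Hz and 1% strain. Exceeding the baseline suggests reinforcement, and falling short suggests interference.

4. Compare fibril branching with that of buffer-diluted collagen by confocal reflection.

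5. Use the measured moduli as references. If they must match, fix the final collagen concentration with stronger stock and remeasure, since Geltrex may then add stiffness.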